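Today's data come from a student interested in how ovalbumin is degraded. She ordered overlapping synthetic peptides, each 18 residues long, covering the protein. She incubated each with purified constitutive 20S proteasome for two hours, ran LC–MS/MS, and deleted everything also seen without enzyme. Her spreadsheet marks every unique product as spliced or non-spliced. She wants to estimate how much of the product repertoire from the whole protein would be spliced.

Dividing spliced rows by total rows would probably overestimate the answer severalfold. Ask yourselves how many ends ovalbumin has. It has two, yet she has supplied two new ones with every peptide. One cut releases an end fragment, while an interior fragment takes two. That is the likely, though unproven, reason why about half of end-containing products are spliced, compared with about an eighth of internal ones. Longer chains therefore tend to give lower shares, despite allowing more pairings.

So she should make two piles. Any product carrying its substrate's first or last residue, in either splice partner, goes in the terminal pile. The others are internal, with ambiguous cases flagged. She reports each pile's spliced fraction and uses the internal one to approximate the protein. She may lose around two thirds of her spliced identifications, which argues for longer peptides next time.

She must also inspect her undigested peptides. A chain missing a residue can be cut into a convincing false splice that never appears without enzyme. She should exclude products sharing such junctions and confirm key ones with independently made substrate. Even then, her estimate describes sequence diversity and does not give molar yield.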